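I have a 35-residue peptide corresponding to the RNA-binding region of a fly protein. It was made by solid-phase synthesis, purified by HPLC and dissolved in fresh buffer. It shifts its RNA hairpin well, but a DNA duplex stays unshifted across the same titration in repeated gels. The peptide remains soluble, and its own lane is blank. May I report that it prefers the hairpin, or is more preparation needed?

Yes, you can report that preference. A missing DNA shift is suspect when an RNA-binding protein has been purified from bacteria, because host RNA can stay attached and hide its DNA binding. Your peptide was assembled chemically and has never been inside a cell, so an RNase pretreatment would have nothing to remove.

Read the gels as they stand. Show both titrations with their probe-only and peptide-only lanes, give the buffer and highest peptide concentration, and state that binding to this duplex was undetectable under those conditions.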